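Dear student,

An enclosed target can look scarce or stubborn simply because our reagent stops short of it.

Microscopists meet this in water-pipe biofilms, where stained clumps may appear as hollow shells, probably because little dye reaches their centres. The images then understate the biomass, and can miss growth that direct cell counts reveal.

Protein chemists meet it when joining cysteines with peroxide. Exposed pairs bond readily, but buried ones can remain unjoined for days, probably shielded by the fold. Extra time achieves little, whereas changing the chemistry by adding copper helps.

Keep both in mind for your project.

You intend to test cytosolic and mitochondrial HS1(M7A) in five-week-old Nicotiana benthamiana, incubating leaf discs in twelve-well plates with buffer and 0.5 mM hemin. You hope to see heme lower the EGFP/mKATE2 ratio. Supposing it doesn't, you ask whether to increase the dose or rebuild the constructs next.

Your sensor is also tucked away, like the clump's centre or the buried cysteines, with hemin arriving from outside. A delivery failure would look like a dead sensor and cost you weeks of cloning. Without surfactant, even 2 mM hemin can leave the cytosol's reading unchanged, probably because discs absorb little. This isn't every lab's experience, so keep a hemin set as a check.

Surfactants are untested, but a living leaf offers another route: it makes heme. Feed it 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness. Separately, inhibit synthesis with 125–500 µM gabaculine for 24 hours. Both act in cytosol, mitochondria and plastids, though scarcely in nuclei. If the first lowers your ratios and the second raises them, keep the constructs.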